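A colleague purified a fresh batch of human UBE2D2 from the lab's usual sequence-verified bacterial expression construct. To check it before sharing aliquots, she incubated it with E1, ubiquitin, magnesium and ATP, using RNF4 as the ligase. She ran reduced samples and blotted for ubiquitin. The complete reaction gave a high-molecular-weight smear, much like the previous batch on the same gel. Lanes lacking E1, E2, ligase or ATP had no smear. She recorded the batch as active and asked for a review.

Her conclusion is sound. A clean no-E2 lane can mislead when the ligase might make conjugates with help from a protein that never carries ubiquitin. That is a concern with HECT ligases, which have a catalytic cysteine of their own. Truncated GST-HUWE1 can give a smear with an unchargeable E2 variant, although the evidence is limited and the mechanism is unknown. In such an assay, a claim of transfer needs a direct thioester test and a catalytically dead E2.

Here the ligase is RNF4. It is a RING ligase, so it forms no ubiquitin thioester and relies on the chemistry of the E2. With its established partner UBE2D2, the ordinary omission controls answer the question, and the review can proceed as usual.

1. Confirm from the notebook that both batches were used at the same concentration, temperature and incubation time. Otherwise, similar smears could hide a weaker preparation.

2. Check that each omitted component was replaced with its storage buffer, so that salt and glycerol were alike across the reactions.

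3. Read the controls at the same exposure as the complete reaction. The lanes without E1 or ATP show that the signal requires ubiquitin activation. The lane without RNF4 shows that it depends on the ligase, and the lane without E2 shows that the other reagents cannot produce it alone.

4. Look over the membrane's total-protein stain to make sure that the blank lanes were loaded and transferred properly.

5. Record the batch number and conditions with the uncropped image. Describe the result as a qualitative pass, since a single endpoint does not show that two batches work at identical rates.

Once those routine checks are done, she can freeze and share the aliquots. The entry can read, "This UBE2D2 batch is active with RNF4," and no additional construct or experiment is needed.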